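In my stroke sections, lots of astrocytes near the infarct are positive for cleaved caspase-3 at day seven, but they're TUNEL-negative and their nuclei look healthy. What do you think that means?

Most likely these astrocytes are reactive and not dying. Cleaved caspase-3 can occur without apoptosis in reactive astrocytes after stroke and excitotoxic injury, and may contribute to cytoskeletal remodeling. That fits day seven, when the scar is forming, although staining alone doesn't prove the enzyme is active.

The next possibility is misleading staining, since injured tissue is sticky and autofluorescent, and antibodies can cross-react. Check an unstained section and a matched IgG control, then try an independent cleaved caspase-3 antibody. Blank controls don't exclude cross-reaction by the primary itself, which is best tested on injured caspase-3 knockout brain if you can get it. A 17/19 kDa band in peri-infarct lysate, run beside an apoptotic control, would support real cleavage, though it won't identify the cell type and a missing band is inconclusive.

The signal could also belong to dead cells that astrocytes have engulfed or wrapped around. Confocal stacks with GFAP or ALDH1L1, Iba1 and DAPI are the quickest way to tell. Discrete inclusions suggest debris, whereas signal throughout the astrocyte's own nucleus or cytoplasm favors its own caspase, provided the antibody is specific.

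Early apoptosis is least likely, because with so many positive cells you would expect some to have condensed nuclei or TUNEL labeling. Positive cells in the infarct core will confirm that your TUNEL worked.

I'd start with the confocal stacks and second antibody, then look at day 14 to see whether astrocyte numbers hold up. Meanwhile, describe it as cleaved caspase-3 immunoreactivity without evidence of apoptosis, and leave these cells out of your death counts.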